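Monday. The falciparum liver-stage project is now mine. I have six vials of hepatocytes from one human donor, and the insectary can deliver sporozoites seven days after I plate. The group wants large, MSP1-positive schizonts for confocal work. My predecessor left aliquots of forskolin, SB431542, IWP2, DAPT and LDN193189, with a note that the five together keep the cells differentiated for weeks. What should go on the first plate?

Using everything is tempting, but that note says nothing about parasites. With the full cocktail I should expect no improvement on B27 medium, and probably fewer, smaller schizonts. IWP2, SB431542 and DAPT are each useful alone, so evidently I cannot add up benefits. Why the mixture disappoints is unresolved.

I need size and maturation, which points to 0.5 µM IWP2 in serum-free Williams' E plus B27. Beside it I will plate the plain base, 10 µM SB431542 and 5 µM DAPT. One cocktail arm will show the penalty in my donor.

Feeding starts the day after plating, repeats daily and resumes after the three-hour inoculation. Going back to serum medium would cost me the IWP2 effect.

On days five and seven I will record counts, HSP70 area, DAPI, MSP1 and host nuclei, sizing about 100 schizonts per well and comparing medians over three independent runs.

Could I pool just the helpful three? That is untested. I would keep it only if it beat both the base and the best single compound with matched cells and sporozoites.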